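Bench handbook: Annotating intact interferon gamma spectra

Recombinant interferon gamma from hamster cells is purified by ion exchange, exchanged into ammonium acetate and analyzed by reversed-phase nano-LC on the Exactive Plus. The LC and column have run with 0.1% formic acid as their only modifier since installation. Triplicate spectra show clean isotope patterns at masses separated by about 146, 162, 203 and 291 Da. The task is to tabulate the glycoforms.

Extra masses can mimic glycoforms when trifluoroacetic acid from solvents or sample preparation sticks to the protein in steps of 113.993 Da. That situation calls for gentle activation in the collision cell. Here the only modifier is formic acid and the sample arrives in ammonium acetate, so annotate the existing data normally.

1. Keep the current solvents and acquisition settings. Added activation would risk breaking glycans with no trifluoroacetic acid to remove.
2. Average spectra across the whole elution peak and deconvolute them, because glycoforms can elute at slightly different times.
3. Retain species with clean, non-overlapping isotope patterns above a fixed intensity threshold in every replicate. This excludes sporadic noise.
4. Subtract the polypeptide mass and fit the remainder with hexose (162.053 Da), N-acetylhexosamine (203.079 Da), deoxyhexose (146.058 Da) and sialic acid (291.095 Da). The observed spacings already agree with these residues.
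5. List relative intensities alongside proposed compositions. An intact mass cannot establish linkages or show which site carries which glycan.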